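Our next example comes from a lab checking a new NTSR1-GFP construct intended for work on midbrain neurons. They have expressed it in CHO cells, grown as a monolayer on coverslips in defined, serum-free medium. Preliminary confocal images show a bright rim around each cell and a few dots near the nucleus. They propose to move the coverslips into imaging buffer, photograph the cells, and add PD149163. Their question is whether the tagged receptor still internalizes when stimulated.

Before approving a baseline, ask whether anything could already have stimulated the receptor. In freshly cut brain tissue, something probably has. Slicing is thought to release stored neurotensin, which moves receptors inside and leaves less response to measure. There, you would let the tissue recover in a reversible antagonist, 1 μM SR48692, until imaging.

Now look at what is on these coverslips. It is a layer of CHO cells in defined medium. There are no peptide-filled nerve terminals, and nothing is being sliced. The lab's straightforward plan is right, and pretreating would introduce carryover for no gain.

So here is how you run it. First, rinse a coverslip into warm, HEPES-buffered imaging saline and let it settle on the stage for about ten minutes. Hold the temperature near 37 °C, because endocytosis slows in the cold.

Second, pick moderately bright cells with clear edges, and choose them before you know how they respond. Set the laser low and leave the acquisition settings alone thereafter.

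Third, take your starting stack. Those few dots beside the nucleus are unsurprising, since cells are continually making and turning over receptors.

Fourth, add 10 μM PD149163 and revisit the same fields every quarter of an hour for one hour. Give other coverslips vehicle on the same schedule, so that you can recognize changes caused by handling or illumination. Use a fresh chamber after each agonist exposure.

Fifth, count vesicle-sized puncta by a fixed rule, subtract each cell's starting value, and repeat with independent cultures on different days.

If the rim fades and puncta accumulate with agonist while the vehicle cells stay much the same, you can conclude that the construct internalizes in these cells. Take that result at face value.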